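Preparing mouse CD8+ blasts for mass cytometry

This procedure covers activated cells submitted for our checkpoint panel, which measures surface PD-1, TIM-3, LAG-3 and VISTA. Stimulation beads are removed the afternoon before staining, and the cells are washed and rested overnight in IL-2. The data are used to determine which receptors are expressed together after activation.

1. Count live cells after washing, and divide by 3 × 10⁶ to get the largest allowable volume in mL. Resting at the customary 0.5–1 × 10⁶/mL can erase surface VISTA by morning, mimicking downregulation by activation.
2. Rest the suspension undiluted in 96-well plates, and harvest just before staining. Crowded cells keep VISTA for days, whereas loss can begin hours after dilution.
3. On first use, compare VISTA and viability by flow before and after the rest, because this approximate threshold derives from a single laboratory.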